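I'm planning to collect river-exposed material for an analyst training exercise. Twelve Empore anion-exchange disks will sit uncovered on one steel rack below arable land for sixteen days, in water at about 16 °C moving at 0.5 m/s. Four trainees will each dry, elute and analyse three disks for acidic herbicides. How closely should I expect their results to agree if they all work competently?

Your exercise treats objects given the same long exposure as interchangeable test pieces. That is reasonable while they remain in good condition. Once a material is kept in service beyond its lifetime, differences in what can be recovered from it become mixed up with differences between the people handling it.

Sixteen days is more than twice the point, about a week, at which bare disks can start to break down structurally in water like yours. Why they do so is unresolved. Expect stained disks that are troublesome to process at all, and scatter to which I couldn't honestly put a number. You might fail a capable trainee because of the disks she was handed.

Uncovered disks are best limited to one to four days, and to asking whether a herbicide is present. For a quantitative exercise, put a 0.2 µm polyethersulfone membrane on each and record its condition at retrieval. Covered field replicates generally agree within about 11%, which is a fair starting benchmark. If the trainees will also calculate water concentrations, calibrate that assembly and shorten the exposure to about six days, by which time the fastest compounds can already be at half of equilibrium.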